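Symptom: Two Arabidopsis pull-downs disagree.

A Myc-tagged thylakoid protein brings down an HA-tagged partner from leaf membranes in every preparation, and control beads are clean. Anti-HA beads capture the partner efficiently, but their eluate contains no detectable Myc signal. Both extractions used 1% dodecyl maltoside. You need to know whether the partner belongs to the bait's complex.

Interpretation: Keep the candidate. Authentic subunits can precipitate in a single direction, so the empty eluate settles nothing.

Action: Resolve mildly extracted membranes on a blue native gel and probe for Myc and HA. Load untagged leaf material alongside, because anti-HA can produce a high-mass band of its own. A tag-dependent band that repeatedly aligns with the bait, together with your specific pull-down, supports membership.

If only the bait appears: Blot both proteins across a descending detergent series, for example 1%, 0.5%, 0.2% and 0.05%. Even a crisp complex band may have shed a subunit. Only if the partner stays absent should you try tagging its other end or describe it as merely associated.

If doubt remains: Examine a knockdown of a known subunit on native and denaturing blots, since the partner may leave the complex without being degraded.

Limits: The complex must survive electrophoresis. Reports are mixed, so confirm that a recognized component behaves as expected in your extracts.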